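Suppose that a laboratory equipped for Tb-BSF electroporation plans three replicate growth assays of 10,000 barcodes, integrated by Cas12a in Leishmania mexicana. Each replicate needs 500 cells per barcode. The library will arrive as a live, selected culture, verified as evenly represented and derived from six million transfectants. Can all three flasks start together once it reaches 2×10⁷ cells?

Large pools invite caution, because any inefficient transfer thins their diversity, and regrowth cannot restore it. Building this library in Tb-BSF would be such a transfer. That buffer yields about 20-fold less than the one transfectant per 70–100 cells obtained with cutting and dense Lonza Basic Parasite kit cuvettes, a gap that remains unexplained.

The loss, however, requires an electroporation, and this plan contains none. The barcodes arrive already in the genome, so the laboratory's buffer never affects them. Ordinary arithmetic sets the schedule: each flask needs 5×10⁶ viable cells, and three need 1.5×10⁷. Mix the culture, keep the remainder as the starting sample, and seed all three on the same day.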